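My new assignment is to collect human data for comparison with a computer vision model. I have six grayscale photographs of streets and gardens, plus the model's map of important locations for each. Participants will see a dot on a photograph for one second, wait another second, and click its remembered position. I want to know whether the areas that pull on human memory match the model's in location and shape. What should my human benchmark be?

I could fit some attracting points to one-off clicks, but then I would be choosing their number and discarding their shapes. In scenes, even 20 such prototypes give a poor approximation of the graded clusters that recall produces. Corner detection won't serve as a stand-in either, since clusters also form at illusory corners.

So I need serial reproduction, where one person's click becomes the next person's dot. For each photograph I'll seed about 500 chains at uniformly random positions and run about 20 iterations, shifting the image randomly on screen for the response. That is roughly 10,000 clicks per photograph, but far fewer people, because everyone can contribute once to many chains.

After checking that the distribution has settled, I'll apply a Gaussian kernel of 0.04 of image size to the last positions. I shouldn't score the model against a supposedly true number of peaks, because that number moves with smoothing and sample size. Any count gets its kernel width and viewing time beside it. I'll compare the complete maps, looking at each region's position, strength and elongation.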